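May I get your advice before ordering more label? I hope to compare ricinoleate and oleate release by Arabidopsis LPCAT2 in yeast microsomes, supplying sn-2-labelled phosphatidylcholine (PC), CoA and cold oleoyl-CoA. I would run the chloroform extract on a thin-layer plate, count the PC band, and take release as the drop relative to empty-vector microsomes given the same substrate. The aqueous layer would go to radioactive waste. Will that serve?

It will. Reverse assays of LPCAT2 in yeast microsomes mislead when release is judged from acyl-CoA alone, because nearly all the freed ricinoleate appears as free acid in the chloroform while oleate is recovered mainly as acyl-CoA. Anyone measuring products must therefore add the two together.

You are measuring what remains in PC. A labelled chain that has left that band registers as lost whether it finishes in the aqueous layer or elsewhere on your plate, so the destination of the product does not affect your reading.

Give the LPCAT2 and empty-vector tubes equal amounts of substrate and microsomal protein, and incubate and extract them identically. Load the same proportion of each chloroform extract, resolve PC from the free acids, and count the PC band. For each acyl group, calculate:

Net release = (PC label with empty vector − PC label with LPCAT2) / specific activity.

Scale for the proportion loaded and compare the two values. Order your label and run the experiment as you designed it.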